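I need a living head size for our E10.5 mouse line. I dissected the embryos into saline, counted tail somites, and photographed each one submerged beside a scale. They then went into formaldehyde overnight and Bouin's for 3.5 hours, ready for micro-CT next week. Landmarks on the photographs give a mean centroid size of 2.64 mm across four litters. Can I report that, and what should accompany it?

A size measurement carries whatever shrinkage the tissue had undergone when it was imaged. After Bouin's, embryonic heads can be about a quarter smaller in linear terms, beyond the usual 10–20% guess, and dividing by 0.735 is a starting correction. Formaldehyde–glutaraldehyde takes only about 2–8%, though shape can still change during scanning in air.

Your photographs were taken before any fixative touched the embryos. Report 2.64 mm as it stands.

Describe it as two-dimensional centroid size in freshly dissected embryos, which represent the uterine state. Give the landmarks, view, somite range, standard deviation, and numbers of embryos and litters. Account for litter when calculating a confidence interval, confirm the image scale, and landmark a subset again on another day to estimate digitizing error.

Keep the photographs in case you later want sizes from the scans. Reports of shrinkage are inconsistent across laboratories, so you would check your own factor by rephotographing the processed embryos in the same pose. Today's figure needs no such adjustment.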